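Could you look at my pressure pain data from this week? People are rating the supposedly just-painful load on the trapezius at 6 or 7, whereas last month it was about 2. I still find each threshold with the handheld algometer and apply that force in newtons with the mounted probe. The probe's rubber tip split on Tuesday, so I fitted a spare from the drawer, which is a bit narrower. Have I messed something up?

The narrower tip is almost certainly the cause, and it's easily fixed. The same force on a smaller area gives a higher pressure, so your handheld thresholds no longer transfer. Going from 10 mm to 8 mm in diameter, for example, raises pressure by about 56%.

Pause testing and measure both tips with callipers. The best fix is a replacement matching the original in diameter, shape and hardness. Until then, find each threshold with the mounted probe itself, taking the mean of three ramps. Scaling the force by the ratio of tip areas is only approximate, because pain doesn't follow pressure exactly.

To confirm, compare thresholds on yourself with both devices, expecting fewer newtons with the narrow tip. If a matching tip doesn't bring ratings back to about 2, check the probe's force calibration and alignment, which refitting could have disturbed.

Split your data at Tuesday's swap, where the jump should begin. The handheld thresholds remain valid, but flag the later ratings and keep them out of the main analysis rather than rescaling them. Tell your study lead too, since people had more pain than intended and that may need an ethics report.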